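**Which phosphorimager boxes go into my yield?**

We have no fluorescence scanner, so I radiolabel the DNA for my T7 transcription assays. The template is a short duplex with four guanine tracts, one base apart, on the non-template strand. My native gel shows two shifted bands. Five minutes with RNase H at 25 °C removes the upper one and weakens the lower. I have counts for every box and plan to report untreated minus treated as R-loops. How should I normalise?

**Best answer**

A band can survive RNase H and still be an R-loop. Your displaced strand can form a G-quadruplex with single-base loops, the arrangement expected to resist mild digestion best. Whatever the label, subtraction throws away the surviving R-loops.

Use only the untreated lane for yield. Sum both shifted boxes, divide by all counts in that lane, and multiply by 100. Give resistance separately, as the lower band's lane fraction after treatment divided by its fraction before.

Before trusting those boxes, add three lanes:

- Swap GTP for 1 mM ITP plus 4 mM GMP. Neither shift should form.
- Swap GTP for 7-deaza-GTP plus GMP. Only the lower shift should remain.
- Slowly cool untranscribed DNA from 95 °C in 100 mM KCl and 40% PEG-200. This quadruplex-only marker should sit well below both shifts.

These tests are indirect, so if they conflict, look for labelled RNA in the survivor using unlabelled DNA. Not every lab sees protection, either. Try your enzyme for increasing times at 25 and 37 °C, with the marker alongside.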